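Can two proteins bind and still fail a binding test? In the yeast two-hybrid assay, binding is reported by growth, which also requires enough of each protein. Ordinary nutrient plates probably keep some unstable partners too scarce to signal. Routine care can thus remove something a readout needs, leaving a real ability undetected.

**Exercise.**

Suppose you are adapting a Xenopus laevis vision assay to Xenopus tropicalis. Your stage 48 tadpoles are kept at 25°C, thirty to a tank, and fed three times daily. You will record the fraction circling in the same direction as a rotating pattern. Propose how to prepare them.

**Solution.** Circling, like yeast growth, has a second requirement, and anything that suppresses it creates false negatives. Vision corresponds to binding, and willingness to swim to protein supply. Satiated laevis tadpoles often stay still. If tropicalis does likewise, frequent meals will make its sight seem poor.

For laevis, the working rule is about 24 hours without food before pattern testing, even though avoidance training calls for feeding. This comes from experience and may not transfer, particularly to warmer animals, which may get hungry sooner. Run a pilot with siblings fed normally or held in clean medium for, say, 12 or 24 hours. Test without food, count the motionless animals, and refeed immediately. If fasting helps, adopt the shortest interval that leaves most swimming and healthy.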